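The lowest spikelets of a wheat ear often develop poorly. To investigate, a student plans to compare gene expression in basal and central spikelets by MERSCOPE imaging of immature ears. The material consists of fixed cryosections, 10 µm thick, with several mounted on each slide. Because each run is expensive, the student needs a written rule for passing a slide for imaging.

A slide passes when its timed digestion is complete, its autofluorescence has declined and its stained nuclei are distinct. Transparency, the customary test for animal tissue, could exclude every good wheat slide, most likely because cell walls persist through clearing.

1. Record a 10× DAPI-channel image and its illumination settings before hybridization.
2. Bleach under light in 70% ethanol for 3–8 hours, using a matched image to judge the decline.
3. Hybridize, embed and digest in clearing buffer containing proteinase K for one day at 47 °C.
4. Store in clearing buffer lacking enzyme for one to four days at 37 °C. A visible ear does not call for further digestion.
5. Reassess background on the day of the run, adding 3 hours of bleaching if it remains strong.
6. Apply DAPI and PolyT, verify the staining and apply the pass rule.

Neither the timings nor a brightness limit has been rigorously established. Set a local standard by relating saved images to transcript counts, blank barcode rates and marker patterns from early runs.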